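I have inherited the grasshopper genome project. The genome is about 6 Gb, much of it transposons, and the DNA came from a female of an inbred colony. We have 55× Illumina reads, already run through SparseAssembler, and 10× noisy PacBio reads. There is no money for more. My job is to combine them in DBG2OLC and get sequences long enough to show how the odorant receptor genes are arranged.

What does DBG2OLC need from these contigs? It uses them as anchors to decide which long reads overlap, so each should mark one place in the genome. A collapsed transposon links unrelated reads, a shallow contig is often an error, and a tiny one offers few useful k-mers. Handing over everything could leave me with a shorter, more broken assembly.

So I will first plot contig depth against length and read off the depth D where the long contigs cluster. I will keep those over 300 bp lying between 0.5D and 1.5D, adjusting the edges by eye. D will be below 55, since it reflects k-mer depth after trimming.

I may lose most contigs and around 40% of their bases. That is acceptable, because the long reads can still carry that sequence into the assembly.

The evidence for this is narrow, so I will also run the full set with identical settings, recomputing the compressed reads with `LD 0`. I will compare N50 and total length together, then check BUSCO and short-read mapping, since misjoins and duplication can inflate both figures.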